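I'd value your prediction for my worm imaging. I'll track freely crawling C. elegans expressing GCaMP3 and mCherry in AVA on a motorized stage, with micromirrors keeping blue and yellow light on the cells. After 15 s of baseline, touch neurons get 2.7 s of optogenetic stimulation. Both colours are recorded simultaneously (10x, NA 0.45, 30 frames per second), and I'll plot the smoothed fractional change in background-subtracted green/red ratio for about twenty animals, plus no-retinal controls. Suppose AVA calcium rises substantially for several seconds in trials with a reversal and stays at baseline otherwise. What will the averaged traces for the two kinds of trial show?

Let's follow what each ingredient does besides its job. The stage and micromirrors keep AVA lit, but a reversal also shifts focus and adds blur. Because we record both colours simultaneously from the same cell, those changes largely divide out. To mimic a substantial response, the residue would have to favour green by tens of percent for seconds, which is unlikely at 10x. We expect brief jitter instead.

The imaging light also bleaches the two proteins unequally, but that gives slow drift in both kinds of trial. Its blue component could reach touch neuron processes in the head and, with retinal present, activate them. That might change how often worms reverse, but we sort trials by what the animal actually did. The no-retinal controls will also show whether the stimulus light leaks into the ratio.

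So we should see the reversal average rise clearly after stimulus onset, peak over a few seconds and decay towards baseline, while the non-reversal average stays roughly flat. GCaMP3 kinetics, smoothing and variable reversal timing will round and broaden the peak without hiding the difference.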